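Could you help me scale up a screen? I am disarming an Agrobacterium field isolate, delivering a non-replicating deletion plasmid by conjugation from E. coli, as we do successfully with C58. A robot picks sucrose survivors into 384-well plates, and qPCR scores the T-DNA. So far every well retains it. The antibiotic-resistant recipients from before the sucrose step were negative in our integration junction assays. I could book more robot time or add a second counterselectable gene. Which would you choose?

I would rebuild the donor, because both options depend on a first crossover that your isolate apparently isn't making. Use a replicating, borderless pVS1 plasmid to give recombination longer. Put sacB and eforRed outside the arms, with FRT-flanked spectinomycin resistance and sfGFP between them. Grow transformants overnight in antibiotic-free broth, then plate on M9 with spectinomycin and 10% sucrose. Pick only green colonies without red, as red reveals surviving backbone. Confirm with primers beyond both arms, then remove the cassette using Flp. Yields aren't established, so try a small batch first.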